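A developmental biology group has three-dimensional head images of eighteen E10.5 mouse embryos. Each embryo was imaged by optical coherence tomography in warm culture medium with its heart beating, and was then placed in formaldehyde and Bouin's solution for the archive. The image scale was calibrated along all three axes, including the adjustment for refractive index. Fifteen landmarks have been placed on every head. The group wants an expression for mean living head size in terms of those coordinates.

The expression depends on what happens to the tissue between life and imaging.

1. Let the living landmarks be x₁ through xₖ, and let their average position be c. Living centroid size is S = √(Σ|xᵢ − c|²).

2. Suppose that processing before imaging multiplies every distance by a fraction r, equally along all axes. Each squared distance is then multiplied by r².

3. Measured size is therefore M = √(r²Σ|xᵢ − c|²) = rS. Centroid size behaves as a length, so no cube root enters.

4. Rearranging gives S = M / r. Adding back the fraction lost would give M(2 − r), which is too small whenever shrinkage has occurred. Averaging more embryos cannot remove r, because they all share the bias.

5. Choose r from the treatment that preceded imaging. Heads of this age exposed to formaldehyde and then Bouin's can lose about a quarter of their linear size, exceeding a generic 10–20% allowance. The starting formula for them is S = M / 0.735. Formaldehyde–glutaraldehyde mixtures generally lose less than a tenth, although shape can still change during scanning in air. These figures have limited support and laboratories do not all agree, so anyone imaging fixed heads should check r by dividing processed mean size by fresh mean size for the same embryos.

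6. Apply that choice to the present images. The hearts were beating and the embryos were supported by medium. Fixation came afterwards, so it contributed nothing to the coordinates. Hence r = 1 and S = M.

7. Calculate M for each head from its fifteen calibrated landmarks. Mean living size is then (M₁ + … + M₁₈) / 18.

The group should report this ordinary mean with its standard deviation and the embryos' somite stages. Using the Bouin's divisor because of how the specimens were later archived would overstate their size by about 36%.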